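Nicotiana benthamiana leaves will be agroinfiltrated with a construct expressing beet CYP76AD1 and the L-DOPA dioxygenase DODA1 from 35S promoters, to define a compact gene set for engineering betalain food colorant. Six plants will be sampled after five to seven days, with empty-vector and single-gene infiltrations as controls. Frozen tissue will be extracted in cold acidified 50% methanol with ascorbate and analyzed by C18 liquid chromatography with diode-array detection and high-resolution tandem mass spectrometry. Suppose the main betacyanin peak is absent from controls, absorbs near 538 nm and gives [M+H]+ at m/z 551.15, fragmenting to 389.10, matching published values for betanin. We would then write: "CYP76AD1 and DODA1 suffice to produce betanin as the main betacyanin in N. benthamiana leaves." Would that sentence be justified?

I need three things for this sentence to hold: the pigment depends on the two genes, no other transgene is needed, and the main peak is betanin.

The empty-vector and single-gene controls establish dependence, and six plants are reasonable for a qualitative claim. Cold extraction with ascorbate limits degradation, and would not create a glycoside. CYP76AD1 supplies L-DOPA and cyclo-DOPA, DODA1 supplies betalamic acid, and condensation is spontaneous. That gets me to betanidin, at m/z 389. Neither enzyme adds a sugar, so the leaf must do that. I can accept "suffice" because the sentence names the host.

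But that makes me look harder at the identity. Betanin is specifically betanidin 5-O-β-glucoside with the 15S configuration. In beet, the native glucosyltransferase determines the position. Here an unidentified enzyme from a plant that makes no betalains is acting on a foreign substrate with two adjacent hydroxyls. Nothing stated tells me it prefers position 5 to position 6, and the 6-O-glucoside is a different pigment, gomphrenin I.

Would the measurements distinguish them? Both give m/z 551.15 and lose 162.05 to give 389.10, which shows a hexose on betanidin without locating it. High resolution cannot separate identical formulas. Their absorption maxima differ by only a few nanometers, comparable to solvent effects, so a value near 538 nm is not decisive. Isobetanin, the C15 epimer, also fits these data. C18 chromatography can separate these compounds, but a retention time needs a reference run under the same conditions, and none is included.

The peak may well be betanin, but the alternative is chemically credible and would make the sentence false. It also matters for a food colorant, and for whether the compact gene set needs a third gene to direct glucosylation. Red beet extract would supply both betanin and isobetanin as references at almost no cost.

I would not write the sentence on these data alone. I would run beet extract separately and co-injected with the leaf extract, on a gradient that resolves the isomers, and name betanin only if the main peak co-elutes with it. Until then, I can say that the two genes suffice to produce a betanidin hexoside as the main betacyanin in these leaves.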